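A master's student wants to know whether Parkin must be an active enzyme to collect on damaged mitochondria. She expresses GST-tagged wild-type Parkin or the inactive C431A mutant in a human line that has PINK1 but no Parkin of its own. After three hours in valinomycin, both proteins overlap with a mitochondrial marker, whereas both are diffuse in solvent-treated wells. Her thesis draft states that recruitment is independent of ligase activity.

She should repeat the experiment with a small or monomeric tag before keeping that statement.

**Question 1. Why might changing the tag change her answer?**

GST dimerizes. Ordinarily, Parkin attaches ubiquitin to mitochondria, PINK1 phosphorylates it, and more Parkin docks on the product. C431A cannot drive this loop, so its HA and GFP fusions are recruited poorly. A self-associating tag lets it accumulate without the loop. The likely reason is that every molecule bound to the sparse phospho-ubiquitin carries a partner with it, possibly gaining avidity too. Her wild-type control could not warn her, because active Parkin translocates with either kind of tag.

**Question 2. What should she run, and how should she interpret it?**

The essential comparison uses four constructs: HA-wild type, HA-C431A, GST-wild type and GST-C431A. She should add GST-C431A/A320R to disrupt phospho-ubiquitin binding. Each construct gets three hours of valinomycin or vehicle, and she scores mitochondrial enrichment in more than 100 cells per condition in each of three experiments. A Phos-tag gel can check Parkin phosphorylation.

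If HA-C431A stays largely cytosolic while HA-wild type moves, efficient recruitment needs catalysis. If GST restores the mutant's recruitment and A320R removes it, the rescue depends on phospho-ubiquitin binding. Knowledge of this effect rests on overexpression in one cell line, and translocation alone establishes neither normal timing nor mitophagy.

**Question 3. How could she put the effect to use?**

She could trap E2 partners that bind too briefly to show up as GFP fusions. She would coexpress oligomeric Ash-Parkin C431A with an E2 fused to tetrameric Azami-Green, retaining its catalytic cysteine and deleting any membrane anchor. Before and after depolarization, she would calculate mitochondrial green intensity divided by total green intensity per cell. Azami-Green alone and UBE2L3 F63R serve as negative controls. Because foci show only binding, she would then verify E2 loading and test ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions.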